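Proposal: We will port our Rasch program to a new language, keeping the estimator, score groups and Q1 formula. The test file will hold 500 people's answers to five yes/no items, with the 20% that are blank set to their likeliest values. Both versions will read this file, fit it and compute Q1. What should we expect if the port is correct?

Review: Best guesses are entering a fit test as though they were observations. Such entries lack the chance variation that a model predicts, and in a Rasch analysis they can make Q1 reject a true model even after refitting. That may well happen with this file.

To mislead anyone, however, the rejection must be read as evidence about the questionnaire. You are asking only whether two programs do the same arithmetic, and both receive identical entries. Any artificial misfit will appear equally in each.

Expect matching difficulties and Q1 values, within numerical tolerance, whether or not the test rejects. Prepare the file as proposed and run the comparison.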